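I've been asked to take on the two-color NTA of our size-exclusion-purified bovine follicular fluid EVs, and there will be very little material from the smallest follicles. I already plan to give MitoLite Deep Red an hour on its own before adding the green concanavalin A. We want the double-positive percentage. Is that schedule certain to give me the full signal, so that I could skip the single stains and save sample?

No. The order is right, but full recovery isn't guaranteed. When these dyes go in together, MitoLite-positive particles all but vanish from the NTA count. With MitoLite first, follicular fluid EVs give distinct populations in both colors, and I can rely on that. Each color, though, may keep anywhere from about two thirds to virtually all of what it shows alone. Losing a third would matter for the number I'm reporting, and only single stains would reveal it. My one-hour gap is also just a reasonable choice, since the best timing remains open.

I can spare the scarce samples by running the controls on our most plentiful preparation. The double stain gets 10 µL of EVs at about 1 × 10¹⁰/mL, 1 µL of 1:40 MitoLite and, an hour later, 1 µL of 480 nM ConA with no wash. After two hours altogether, dark and at room temperature, I'll make it up to 1 mL with PBS.

I'm keeping the matched single stains and a dyes-only blank. If a channel falls beyond replicate spread, I'll call the overlap an underestimate and try less ConA first.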